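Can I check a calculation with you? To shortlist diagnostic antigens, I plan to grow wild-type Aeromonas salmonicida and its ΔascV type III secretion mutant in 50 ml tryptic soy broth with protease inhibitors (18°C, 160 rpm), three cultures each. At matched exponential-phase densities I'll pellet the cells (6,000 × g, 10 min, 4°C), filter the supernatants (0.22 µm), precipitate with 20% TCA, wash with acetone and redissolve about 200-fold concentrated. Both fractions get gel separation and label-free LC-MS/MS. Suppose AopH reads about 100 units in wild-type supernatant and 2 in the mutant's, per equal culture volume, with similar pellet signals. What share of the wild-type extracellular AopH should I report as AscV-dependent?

Report about 98%, from (100 − 2)/100, which corresponds to a roughly 50-fold reduction in the mutant.

The comparison is fair because you're using equal culture volumes at matched densities. The similar pellet signals also show that the mutant still makes AopH, so its nearly empty supernatant reflects a failure to export the protein.

I did wonder about cells bursting and spilling AopH into the medium, but your mutant already puts a limit on that. It holds a similar amount inside and goes through the same handling, yet only 2 units appear outside. Even if all of that comes from lysis, it is the background you have just subtracted. For lysis to explain much of the wild-type signal, those cells would have to burst tens of times more readily than the mutant, which is implausible for exponential cultures harvested with a gentle, cold spin. Even twice as much lysis in the wild type would only move the estimate to 96%.

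Work out the percentage from your three cultures per strain and give the spread, without decimal places, since a small label-free signal is fairly imprecise. An error of twofold in the mutant's reading would still leave you between 96% and 99%. You could write, “Approximately 98% of extracellular AopH in wild-type cultures was AscV-dependent under these growth conditions.”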